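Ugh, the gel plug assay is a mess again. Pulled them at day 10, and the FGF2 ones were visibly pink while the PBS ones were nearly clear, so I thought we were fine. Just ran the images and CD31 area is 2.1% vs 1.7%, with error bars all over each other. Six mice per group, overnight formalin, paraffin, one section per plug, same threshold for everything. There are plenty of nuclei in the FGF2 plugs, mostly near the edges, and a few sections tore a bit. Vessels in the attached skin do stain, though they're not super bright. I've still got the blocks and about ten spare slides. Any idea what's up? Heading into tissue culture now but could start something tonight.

My best bet is that weak CD31 staining is missing the immature plug vessels, since even the skin vessels are dim. Sampling is next: ingrowth is patchy and peripheral, so one section averaged over empty gel can hide a real difference. It's also possible that the pink was leaked blood and those nuclei are inflammatory cells or fibroblasts.

Before staining, check the FGF2 edges in your existing images. Unstained channels containing red cells point to staining, well-stained vessels point to sampling, and loose red cells suggest bleeding.

Tonight, take four FGF2 spares and bake for an hour at 60°C to help them stay on. Compare your current retrieval with Tris-EDTA pH 9 for 20 minutes at 95°C, using your usual primary concentration. Use the other two at pH 9 for double-strength primary and no primary. Incubate overnight at 4°C, then use polymer detection matched to the primary's species. If the skin stays dim, try endomucin or a CD31 validated for mouse paraffin, such as D8V9E.

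Then recut three to five levels per plug, about 200 µm apart, onto charged slides. Score blind, measuring a fixed outer band and ingrowth depth, excluding skin and tears, and average per mouse. Add an H&E. If staining is bright and the edge cells remain negative, check F4/80 and repeat with fresh FGF2 plus heparin.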